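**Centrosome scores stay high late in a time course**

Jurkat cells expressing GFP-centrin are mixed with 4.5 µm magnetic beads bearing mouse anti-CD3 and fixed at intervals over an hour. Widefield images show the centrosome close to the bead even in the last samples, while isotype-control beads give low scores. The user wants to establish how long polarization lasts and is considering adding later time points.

**Possible cause:** The beads may be inside the cells. Jurkat cells can engulf them efficiently, making short distances several times likelier by chance alone. Isotype beads cannot exclude this, because they may be taken up less.

**Check:** No dependable uptake frequency is available, so measure yours. Add fluorescent anti-mouse IgG to freshly fixed, unpermeabilized samples. Enclosed beads remain unlabeled. Until then, describe existing results only as proximity, with engulfment as a possible explanation.

**Remedy:** Unless uptake proves rare, replace the beads with a flat surface. Discarding affected cells could leave a biased subset.

1. Treat glass chambers with 25 µg/ml anti-mouse IgG for one hour at 37°C.
2. Keep cells on ice with 1 µg/ml mouse anti-CD3 for 20 minutes.
3. Plate at 37°C for 15 minutes, adding longer intervals as needed, then fix in warm 4% paraformaldehyde.
4. Add phalloidin and image at least 70 randomly encountered cells per condition at 0.2 µm z-steps.
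5. Accept centrosomes that are both central and at the glass in xz and yz views.

**Note:** Primary T cells need the same uptake check.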